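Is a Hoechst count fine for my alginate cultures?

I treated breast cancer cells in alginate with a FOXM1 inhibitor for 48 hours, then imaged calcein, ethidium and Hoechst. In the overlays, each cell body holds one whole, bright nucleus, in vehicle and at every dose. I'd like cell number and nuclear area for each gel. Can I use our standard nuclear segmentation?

Yes, go ahead. Nuclear counts become misleading when a drug fragments nuclei or leaves cells without Hoechst signal, which ethidium may not reveal. In that situation you would define cells from calcein and score their nuclear state. Your overlays already show one intact nucleus per body under every treatment, so each nucleus does represent a cell.

Set your threshold from background, split touching nuclei, and count through each stack, taking care to count each nucleus once. Report cells per imaged volume and nuclear area, using gels as your replicates.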